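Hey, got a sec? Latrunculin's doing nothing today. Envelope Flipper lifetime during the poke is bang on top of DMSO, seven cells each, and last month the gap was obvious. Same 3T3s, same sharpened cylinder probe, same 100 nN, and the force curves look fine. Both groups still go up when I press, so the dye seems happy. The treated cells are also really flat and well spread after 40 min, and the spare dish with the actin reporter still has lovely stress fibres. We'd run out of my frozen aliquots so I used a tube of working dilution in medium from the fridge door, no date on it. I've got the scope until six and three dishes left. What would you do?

I'd bet on dead latrunculin. After 40 minutes at a working dose, 3T3s should be losing stress fibres and rounding up, and it doesn't keep reliably in medium.

1. Borrow a frozen DMSO stock or dissolve a new vial. Check whether it's A or B, since B is less potent and fades faster in serum. Dilute into warm medium just before use at last month's dose (around 0.5 to 1 µM is typical for A).

2. Try it on the reporter dish first. Fibres should be disappearing within 10 to 20 minutes.

3. If they go, treat two dishes and keep one for matched DMSO. Stagger the dosing so each gets 40 minutes, and measure the control while the first treated dish incubates.

4. If they stay, check the dilution and try another stock. Cytochalasin D at 1 to 2 µM is a reasonable fallback for testing actin dependence, but keep those results separate from the latrunculin set.

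If you can't get active drug in time, collect more controls or give up the slot. Mark today's seven treated cells as a failed treatment and keep the DMSO data. Then discard the fridge tube and freeze single-use DMSO aliquots at −20 °C.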